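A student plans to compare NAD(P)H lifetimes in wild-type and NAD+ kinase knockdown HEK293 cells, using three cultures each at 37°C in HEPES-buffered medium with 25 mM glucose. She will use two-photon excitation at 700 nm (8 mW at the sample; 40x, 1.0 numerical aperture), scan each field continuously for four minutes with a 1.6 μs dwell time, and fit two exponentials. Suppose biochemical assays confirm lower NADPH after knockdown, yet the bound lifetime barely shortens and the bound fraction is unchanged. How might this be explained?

I would start with what the two fitted numbers measure. The bound lifetime blends enzyme-bound NADH with the generally longer-lived bound NADPH, whereas the bound fraction compares all bound cofactor with the total. Losing NADPH need not move that fraction, and it shortens the lifetime only as far as NADPH contributed initially. As a rough illustration, with lifetimes of 1.5 and 4.4 ns, reducing NADPH from 15 to 10 percent of the bound pool shortens the average by only about 0.15 ns.

Could four minutes of scanning hide a larger difference? Identical illumination doesn't guarantee that damage cancels, because the knockdown cells have less antioxidant reserve. However, preferential oxidation of their NADPH would tend to widen the gap. To erase it, scanning would have to largely deplete wild-type NADPH or produce an offsetting signal in the knockdown. With 8 mW spread across a field at a 1.6 μs dwell, that seems unlikely, and comparing the first and last minutes of her recordings would reveal such drift.

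The assays also sample a different pool. Extracts report total NADPH, while enzymes can remain occupied as free NADPH falls. In addition, NAD+ kinase is cytosolic, and much of the fluorescence comes from mitochondria, which have their own kinase, NADK2.

The likeliest explanation is therefore that the knockdown changes only a small part of a bound signal dominated by NADH, which is compatible with the biochemistry. She should fit cytosolic and mitochondrial regions separately, and could add NAD+ kinase overexpression as a positive control for a lifetime shift.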